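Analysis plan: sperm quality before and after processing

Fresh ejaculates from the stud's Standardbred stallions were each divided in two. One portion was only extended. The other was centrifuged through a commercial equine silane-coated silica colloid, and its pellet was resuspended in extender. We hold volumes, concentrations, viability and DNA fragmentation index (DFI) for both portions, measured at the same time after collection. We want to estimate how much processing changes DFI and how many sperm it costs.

We will analyse the pellet as the selected fraction, using an ordinary paired comparison.

That interpretation would need reconsidering for sperm harvested from the top of 40% iodixanol. Intact, dead and fragmented cells all float on that medium, and they stay pooled unless a layer of about 30% divides them. Our samples were pelleted through silica colloid, which preferentially holds poorer sperm back. There was no dense cushion on which the populations could gather, so no additional fractionation is needed.

For each ejaculate, we will subtract unprocessed DFI from pellet DFI. Where a stallion contributed several ejaculates, we will average his differences first, so that the animal is the unit of analysis. We will plot those values and report their mean with a 95% confidence interval. Viability will be handled identically.

Percentage recovery will be 100 times the resuspended volume times its concentration, divided by the number of sperm loaded. Conclusions will be confined to laboratory quality, since these records contain no pregnancy outcomes.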